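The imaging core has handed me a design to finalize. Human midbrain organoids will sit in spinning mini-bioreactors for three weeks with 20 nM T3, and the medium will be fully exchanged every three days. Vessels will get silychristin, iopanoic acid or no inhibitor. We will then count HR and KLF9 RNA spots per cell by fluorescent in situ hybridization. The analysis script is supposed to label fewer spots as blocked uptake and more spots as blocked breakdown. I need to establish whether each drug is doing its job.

Counting spots still measures target transcripts, and spinning vessels are still fed periodically. In brain organoids given high T3 for this long, both drugs raise responsive transcripts above T3 alone. I should therefore expect the script to call silychristin a breakdown inhibitor. If the rise comes from control cultures running low on T3 between exchanges, stirring will do nothing to replace the hormone. An early harvest is no escape, since neither drug shifts these transcripts consistently at 48–72 hours.

The evidence I need is in the medium we were going to discard.

1. I will match organoid number and size within each cell line, aiming for six to ten in 4 mL.

2. I will pretreat for 24 hours with 100 µM silychristin or 30 µM iopanoic acid, then supply T3 together with the drug. T3-only vessels get matching solvent.

3. I will spin organoid-free vessels too, in case the paddles and walls take up hormone.

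4. I will save fresh medium, sample again 72 hours after the last exchange, and measure T3 by LC-MS/MS. Loss is 1 − (final ÷ starting concentration), read against the empty vessels. About 80% is the guide without inhibitor, though our vessels may differ. Each drug should give less loss than its own line's control.

5. I will test viability before fixing anything, because dying tissue would also leave T3 behind.

6. I will quantify 3,3′-T2 and 3′-T1 in the same samples. T2 should be around 40% of their total with T3 alone or silychristin, and over 90% with iopanoic acid.

7. I will image organoids from those vessels to see which cells respond.

I am removing the mechanism labels from the script. Reduced T3 loss in healthy cultures will establish that each drug is active, and the T2 share will tell them apart.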